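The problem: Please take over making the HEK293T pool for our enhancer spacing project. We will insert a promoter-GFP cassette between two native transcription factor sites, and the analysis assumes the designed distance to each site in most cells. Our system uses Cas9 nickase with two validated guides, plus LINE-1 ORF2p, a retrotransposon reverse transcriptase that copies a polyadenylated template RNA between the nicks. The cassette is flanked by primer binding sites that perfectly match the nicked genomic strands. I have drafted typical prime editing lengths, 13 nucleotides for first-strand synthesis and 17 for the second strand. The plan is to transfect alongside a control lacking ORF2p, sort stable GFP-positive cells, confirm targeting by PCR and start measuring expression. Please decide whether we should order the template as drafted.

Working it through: I need most cells in this pool to have the designed distance on both sides, so the question is whether these primer binding sites will give exact junctions as well as insertions.

The lengths come from prime editing, where the template is part of the guide and Cas9 holds it beside the nick. Thirteen bases can suffice at that local concentration. Here the template is a separate RNA that must find the nicked strand, and the second primer must capture the end of a long cDNA. Perfect complementarity doesn't make either short pairing stable enough.

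Would weak pairing merely lower the yield? If so, sorting would rescue it. But I know from LINE-1 biology that ORF2p binds poly(A), can start from poorly matched primers, and commonly leaves variable A tracts and truncated 5′ ends. Cellular repair can also join a cDNA that never annealed as designed. Failed pairing could therefore still give an insertion, with extra or missing bases at either boundary. Five bases would rotate a neighboring site by about half a helical turn.

Would the planned checks catch that? Sorting removes badly truncated cassettes, but GFP has its own promoter and will tolerate altered flanks. The control without ORF2p shows that insertion needs the enzyme, which is equally true of imprecise insertion. A targeting PCR can look right despite small indels, or when only a minority of cells are correct. Guide failure worries me little, since both are validated, but good nicks don't guarantee good joins.

So there is a real risk of a bright, PCR-positive pool with mixed spacing. I can't predict the fraction, and longer pairing is a reasoned improvement whose optimum I don't know.

I won't order the template as drafted. I'll extend both binding sites to roughly 30 to 40 nucleotides, matching outward from the same nicks so the designed distances stay fixed. Expression measurements will wait until long reads across the whole insertion, from flanking genomic primers, show that most inserted alleles in the sorted pool have both junctions exact.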